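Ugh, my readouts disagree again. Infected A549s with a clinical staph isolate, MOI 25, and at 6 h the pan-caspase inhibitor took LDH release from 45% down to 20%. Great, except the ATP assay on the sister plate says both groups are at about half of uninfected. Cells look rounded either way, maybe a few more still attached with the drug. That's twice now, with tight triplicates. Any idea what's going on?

Most likely the inhibitor is blocking or delaying membrane rupture without keeping the cells healthy. LDH release needs large membrane lesions, whereas staph alpha-toxin can drain ATP and round cells through small pores, without caspases. Both readouts can therefore be right.

- Test for delayed death first. Follow propidium iodide uptake to 10 or 12 hours. In parallel wells, gently replace the medium at 6 hours, adding lysostaphin at about 10 µg/mL, gentamicin and fresh inhibitor, then count attached, dye-negative cells at 24 and 48 hours. If the groups converge, you have only postponed death.
- The ATP assay could be hiding a modest rescue, since washing removes loose cells and bacteria contribute ATP. Take LDH supernatant and measure ATP from the same unwashed wells, with a bacteria-only control.
- The drug could lower ATP or interfere with LDH detection. Test it on uninfected cells and add it to a detergent lysate.

If lysis protection holds, blot for caspase-3 and gasdermins D and E, pooling floating and attached cells. A pan-caspase inhibitor can block both pyroptosis and lysis following apoptosis, and the cleavage pattern helps separate them. If yours is Z-VAD-fmk, it can also inhibit staphopain A, a protease that intracellular S. aureus uses to hasten lysis. How much protection that explains in cells is unknown, so check by caspase knockout before crediting caspases. For now, describe the result as reduced lysis at 6 hours, and reserve any survival claim for the recovery experiment.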